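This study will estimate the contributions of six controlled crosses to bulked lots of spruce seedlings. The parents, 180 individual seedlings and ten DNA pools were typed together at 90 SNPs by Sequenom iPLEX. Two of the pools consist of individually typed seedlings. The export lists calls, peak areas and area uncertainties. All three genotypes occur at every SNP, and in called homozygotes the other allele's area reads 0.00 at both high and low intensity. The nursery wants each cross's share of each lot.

Peak areas reflect allele dosage, but an allele that is absent can still be credited with a small area, probably from baseline noise. Where that happens, homozygotes scatter inward. The remedy is then to subtract each peak's area uncertainty before forming a proportion, and to calibrate pools against all three genotype means.

In this export, the absent allele reads zero even in weak reactions. Homozygotes already lie at exactly 0 and 1, so subtraction has nothing to tighten and could erase a faint real peak in a pool. We will therefore use raw areas with the standard heterozygote correction.

1. We will exclude failed reactions, using total signal and the area uncertainties for routine quality control. Pools with adequate signal will be kept whether or not the software called them.

2. For each SNP, we will calculate k as the mean of area_A/area_B among called heterozygotes. This measures the unequal response of the two alleles when they are present in equal amounts.

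3. We will calculate each pool's B-allele frequency as f = k × area_B/(area_A + k × area_B). This places a typical heterozygote at 0.5 and leaves the homozygotes at 0 and 1.

4. We will compare these estimates with allele counts from the two pools whose members were typed individually, paying particular attention to rare alleles.

5. We will code parental genotypes as 0, 0.5 or 1 and average each pair to obtain the expected frequency for its cross.

6. We will fit pool frequencies to those expectations by nonnegative least squares, then rescale the six coefficients to sum to one.

The shares will be reported as approximate, since the panel is modest and seedlings may contribute unequal amounts of DNA. Crosses with very similar expected frequencies will be flagged as difficult to distinguish.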